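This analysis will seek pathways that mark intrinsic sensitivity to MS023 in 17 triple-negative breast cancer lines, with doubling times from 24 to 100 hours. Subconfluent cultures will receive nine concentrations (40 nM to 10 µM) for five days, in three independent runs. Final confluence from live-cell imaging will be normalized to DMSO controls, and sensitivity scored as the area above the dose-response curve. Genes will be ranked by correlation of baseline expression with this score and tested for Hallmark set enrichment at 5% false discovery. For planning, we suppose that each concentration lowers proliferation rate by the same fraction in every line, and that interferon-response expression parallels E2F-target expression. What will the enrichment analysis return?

Let's follow one dose from growth rate to score. Suppose it halves proliferation in every line. Over 120 hours, a 24-hour line makes five doublings in DMSO and 2.5 in drug, finishing at 18% of control. A 100-hour line makes 1.2 and 0.6, finishing at 66%. We have identical drug action but very different scores, because normalizing to DMSO leaves the number of divisions in the result.

Could crowding erase that difference? Fast controls that fill the well would compress it, but the gap is large, and with suitably sparse seeding we should expect the trend to survive.

Now we correlate the score with expression. Fast lines generally express more E2F targets, so those genes rise to the top, and interferon genes follow because we have supposed that they parallel them. False discovery control cannot remove this systematic association.

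So we should expect E2F targets and interferon responses to be enriched among apparently sensitive lines, probably alongside G2M checkpoint and MYC targets, although intrinsic sensitivity does not differ at all. We should instead calculate treated-to-control growth-rate ratios, or GR metrics, from the pre-confluent imaging and rerank the genes. Under our supposition, the scores then become equal apart from noise, and the growth-driven enrichment disappears.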